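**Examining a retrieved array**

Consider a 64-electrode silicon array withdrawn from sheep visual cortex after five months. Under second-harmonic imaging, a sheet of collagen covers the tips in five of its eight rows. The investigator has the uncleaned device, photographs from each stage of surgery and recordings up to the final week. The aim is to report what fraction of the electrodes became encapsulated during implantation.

Counting covered tips can greatly overstate encapsulation, because normal pia contains fibrillar collagen and can be pulled over the tips during withdrawal. Establish the sheet's origin first, using its vessels as landmarks.

Image the whole array and trace the vessel walls as seen from the tips. Mirror the tracing, then lay it on the pre-insertion photograph at the array's known position and orientation. Coinciding paths indicate membrane that was there before the implant. The evidence for this test is limited, so confirm that sliding or turning the tracing worsens the fit.

Next, consult the electrodes in the matched area. Large spikes persisting into late sessions support tips that lay in cortex and acquired their covering at removal. Weak signals cannot separate this from failed penetration.

Report tissue on each electrode as pial, probably fibrotic or unresolved. Cell-rich collagen extending from the base without clear vessels suggests fibrosis, which can coexist with pia. Omit pial tissue from the fibrosis count, and calculate the fraction with and without unresolved electrodes. If no vessels are visible, state that origin and position in vivo are undetermined.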